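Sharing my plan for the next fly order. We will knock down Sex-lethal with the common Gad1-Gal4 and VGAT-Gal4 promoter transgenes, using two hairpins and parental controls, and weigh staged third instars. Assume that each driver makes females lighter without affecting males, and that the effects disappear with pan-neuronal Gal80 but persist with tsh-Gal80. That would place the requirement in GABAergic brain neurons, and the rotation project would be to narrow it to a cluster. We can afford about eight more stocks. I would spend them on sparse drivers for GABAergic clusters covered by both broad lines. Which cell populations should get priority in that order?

What would these results establish? Two hairpins make an off-target effect unlikely. Parental controls address insertion effects, and normal males argue against general toxicity. Pan-neuronal Gal80 places the effect in neurons. Persistence with tsh-Gal80 points away from most of the nerve cord.

But what shows that those neurons are GABAergic? Only the names of the drivers do. These are promoter fragments, and they need not reproduce native expression. Neither Gal80 tests transmitter identity. Does agreement between two drivers settle it? It helps, but two broad patterns can share unintended cells. A few neurosecretory cells would be enough to change the weight of a whole larva.

Which cells could do that and pass every control? The insulin-producing cells are my first candidate. They are brain neurons, they lie outside the tsh domain, and they regulate body growth. Other peptidergic neurons come next. I don't know that both drivers label these cells. Still, eight sparse GABAergic lines could all come back negative without revealing why. I think that risk is substantial, although a true GABAergic contribution remains possible.

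How would I spend the order? I would get Dilp2-Gal4 and the broad peptidergic driver c929. I would add a Gad1 knock-in Gal4 and a knock-in Gal80 for Gad1 or VGAT, if available. The Gal80 asks whether the phenotype survives when true GABAergic cells are spared. A nuclear reporter would be the fifth stock. With it, I would stain both original patterns for GABA and Dilp2 in female larval brains. The last three slots can wait for that result.

So my priority goes to insulin-producing and other peptidergic cells, especially any shared by both broad lines, whether or not they contain GABA. I would buy sparse GABAergic drivers once the knock-in tests support that identity.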